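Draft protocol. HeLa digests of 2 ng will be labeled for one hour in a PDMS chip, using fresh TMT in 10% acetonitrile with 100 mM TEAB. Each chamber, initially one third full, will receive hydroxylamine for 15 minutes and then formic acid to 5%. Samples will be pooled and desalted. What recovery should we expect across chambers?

Comments. The ending is copied from work in tubes. Compatibility belongs to a mixture and its container together, so it can fail when either changes, and tiny passages are easily blocked.

Here, hydroxylamine and then formic acid can generate bubbles and darken the PDMS, although the mechanism is unconfirmed. Recovery may be low and uneven, by an unknown amount, making equal digests look unequal. A Tris quench avoids this with the same buffer and acid, so revise as follows.

1. After labeling, add one third of the reaction volume of 200 mM Tris, pH 8, in place of hydroxylamine.
2. Shake for a full hour, because mixing on the chip is slow.
3. Double the volume with 10% formic acid, then pool and desalt.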